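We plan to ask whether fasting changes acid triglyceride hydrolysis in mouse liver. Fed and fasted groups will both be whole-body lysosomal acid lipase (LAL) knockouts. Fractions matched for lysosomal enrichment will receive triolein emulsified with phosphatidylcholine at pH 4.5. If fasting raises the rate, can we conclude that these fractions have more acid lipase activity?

A one-phospholipid surface is a minimal setting, and those can understate a protein that leans on its neighbours. A mutant of the gene activator EWS/FLI can seem nearly dead on an isolated DNA repeat yet work on the full promoter, possibly with help from nearby factors.

LAL is likewise underestimated without negatively charged phospholipids, so much that wild-type and knockout fractions can look alike. But that requires LAL in some of the samples, and neither of your groups has any. You are measuring the other acid lipase activity, which doesn't need those lipids.

So yes, a reproducible rise would support your conclusion, though it wouldn't identify the enzyme. Go ahead with 300 µM triolein and 45 µM phosphatidylcholine, incubating with 50 µg protein for an hour at 37 °C.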